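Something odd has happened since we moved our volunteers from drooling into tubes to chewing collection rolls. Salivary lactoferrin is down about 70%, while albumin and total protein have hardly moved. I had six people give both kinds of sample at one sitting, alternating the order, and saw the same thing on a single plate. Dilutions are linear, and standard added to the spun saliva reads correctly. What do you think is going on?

My best bet is that the rolls are binding your lactoferrin. Absorbents retain proteins selectively, and lactoferrin is strongly positively charged and sticks to fibres, particularly cotton, while albumin largely passes through. Your spike went in after the roll, so it clears the assay but cannot reveal collection losses.

The other real possibility is chewing itself, which raises flow and shifts the mix towards parotid saliva. Steady albumin and total protein argue against simple dilution, but don't exclude a change in composition.

You can separate these on one plate:

1. Collect drool from three or four people, clarify it and keep part untreated.
2. Put 0.5 mL and 1.5 mL portions onto unused rolls for your usual contact time, then spin. A drop indicates retention, and a greater percentage loss at the smaller volume supports binding.
3. Have the same people chew paraffin film and spit. If this is low while drool passed through a roll is unaffected, stimulation is responsible.

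Either way, returning to timed passive drool is the surest fix, and it keeps your earlier data comparable. If you need a device, put synthetic swabs through the same test and hold them under the tongue without chewing. Check every protein you plan to report against untreated drool, since a material that spares lactoferrin may retain something else.

Avoid correcting existing results by a fixed factor, since losses probably vary with volume. If you kept the used rolls, washing with 0.5 to 1 M NaCl may release lactoferrin and confirm binding, though I wouldn't trust it quantitatively.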